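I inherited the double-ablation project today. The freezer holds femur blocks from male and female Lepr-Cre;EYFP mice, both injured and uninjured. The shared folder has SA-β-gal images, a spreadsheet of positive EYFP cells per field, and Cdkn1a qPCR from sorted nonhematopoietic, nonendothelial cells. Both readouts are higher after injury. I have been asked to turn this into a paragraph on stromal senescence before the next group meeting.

What does EYFP actually tell me? It records ancestry, so a stromal cell that became fat still counts in that spreadsheet. After two ablations I should expect plenty of those, and expect most SA-β-gal to lie in them.

Can the qPCR rescue the stromal interpretation? It cannot, because mature adipocytes mostly burst or float away during preparation, and what remains is a mixture. The tube and the slide sample different cells.

So I need fresh sections with perilipin and LepR staining alongside SA-β-gal, and the same for p16. I'll step through z-stacks, since a fat cell's rim could easily fool me. Every EYFP cell goes under adipocyte, perilipin-negative LepR-positive stroma, or other.

I also need the negative cells, which nobody counted. For each mouse I'll tabulate totals and positives per marrow area. Positives over that type's total tells me how often it stains, while positives over all positives tells me where the signal sits. I'll compare with uninjured mice by sex, as females may make more fat.

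Unless stroma itself stains more often, I won't write "stromal senescence." Today's draft says "Lepr-lineage cells, probably adipocytes."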